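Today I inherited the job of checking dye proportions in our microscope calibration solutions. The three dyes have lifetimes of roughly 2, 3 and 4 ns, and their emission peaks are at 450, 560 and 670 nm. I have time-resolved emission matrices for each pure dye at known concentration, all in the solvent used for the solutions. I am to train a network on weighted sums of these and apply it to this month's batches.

My first decision is whether the network should see spectral shape. That becomes a liability when the dyes have nearly the same spectrum and differ mainly in lifetime. A model trained on sums can then seize on minute spectral features that real solutions don't reproduce, and it makes sense to level every channel's decay and discard the dim channels.

These peaks are 110 nm apart, though. Each dye dominates its own stretch of the wavelength axis, and a slight shift on mixing won't make one resemble another. Relative band height is my best evidence of composition, and leveling the channels would erase it.

So I'll proceed in the ordinary way. After background subtraction and cropping from the peak, I'll divide each exposure-matched reference by its concentration and generate weighted sums across the composition range. Each complete matrix gets one scale factor, its maximum, before flattening. The batches get the same treatment. Before reporting, I'll confirm the accuracy on a few solutions I make up myself, as with any calibration.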